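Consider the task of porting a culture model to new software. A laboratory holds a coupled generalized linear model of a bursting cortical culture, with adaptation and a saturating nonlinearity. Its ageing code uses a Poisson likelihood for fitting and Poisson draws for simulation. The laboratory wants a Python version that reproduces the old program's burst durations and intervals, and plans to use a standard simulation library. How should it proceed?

A faithful port preserves the count distribution, because a model that feeds back its own spikes makes that distribution part of its dynamics. Trouble arises when a saturating culture model fitted with negative-binomial counts is moved to Poisson sampling. It loses noise that cuts bursts short, and produces frequent, prolonged ones.

Here the model is Poisson in both fitting and simulation, and the target is its own earlier output. Poisson sampling leaves it unchanged. Introducing negative-binomial draws would add variance that the original never had.

Copy the coefficients, history filters, nonlinearity and bin width. At each step, calculate each electrode's mean count, draw from a Poisson distribution with that mean, and add the result to the history. Run both programs freely over several seeds, apply the same burst detector, and compare durations and intervals against the variation between seeds. If the old program bursts only rarely, a correct port will do so too.

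The laboratory should use the library's Poisson sampler as planned.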